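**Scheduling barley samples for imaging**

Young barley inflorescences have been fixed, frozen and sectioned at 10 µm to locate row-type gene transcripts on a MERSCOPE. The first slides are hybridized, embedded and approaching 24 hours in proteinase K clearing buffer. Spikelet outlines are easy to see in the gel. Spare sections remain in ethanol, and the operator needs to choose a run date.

**Action:** End digestion after one day at 47 °C, even with the outlines showing. Hold the slides in clearing buffer lacking proteinase K at 37 °C, and book a run one to four days later.

**Reason:** Protease and detergent are not expected to remove cell walls. Insisting on invisible tissue could exclude every good slide.

**Readiness checks:**

1. For the spares, record DAPI-channel autofluorescence at 10× before hybridization. Photobleach for 3–8 hours in 70% ethanol, using repeat images at unchanged settings to choose the duration.
2. Examine all slides on the run day. Give bright ones a further 3 hours of bleaching.
3. Stain with DAPI and PolyT, and verify the result. Proceed when background is down and nuclei contrast well with it.

**Limits:** These timings come from limited experience with young wheat and have not been optimized. Treat the first barley run as a pilot, checking transcript counts, blanks and known expression domains against your inspection images. Thick, lignified or strongly pigmented material needs separate testing.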